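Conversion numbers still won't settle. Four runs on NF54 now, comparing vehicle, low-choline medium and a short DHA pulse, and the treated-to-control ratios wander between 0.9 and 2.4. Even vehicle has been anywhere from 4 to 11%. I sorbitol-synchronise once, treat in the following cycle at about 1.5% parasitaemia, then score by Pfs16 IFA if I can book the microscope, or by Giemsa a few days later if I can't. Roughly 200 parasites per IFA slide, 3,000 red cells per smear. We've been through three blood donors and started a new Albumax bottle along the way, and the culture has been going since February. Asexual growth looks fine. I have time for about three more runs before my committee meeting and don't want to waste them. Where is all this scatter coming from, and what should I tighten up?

Much of your scatter is probably counting noise. At 7% conversion, 200 parasites gives only 14 positives, so a true 1.5-fold effect could easily read as 0.9 or 2.4. Your smears are similarly thin, and mixing readouts adds variation because Giemsa also reflects survival. Parasite age and changing materials are the next suspects.

- Use IFA throughout, counting 1,000 to 1,500 parasites per condition, blind, across duplicate wells. Sample at a fixed age, around 36 to 40 hours after reinvasion. Dried smears keep at −80°C with desiccant until the microscope is free.
- Narrow the age window with Percoll followed by sorbitol five hours later, then pulse trophozoites. A single sorbitol leaves ages that respond differently to DHA.
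- Reserve one Albumax lot and one donor or pool, keeping blood age similar, since lipid supply shifts baseline conversion.
- Thaw an early stock now, because conversion drifts with passage. Keep it below 2% and feed on schedule.

Before spending a run, recount your highest and lowest vehicle IFA slides to 1,000 parasites. If they converge, counting was the main problem; otherwise, suspect the cultures.

Then do three identical runs and show each treatment against its own vehicle. Low choline is your positive control: if it fails in the first, check the medium before continuing.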